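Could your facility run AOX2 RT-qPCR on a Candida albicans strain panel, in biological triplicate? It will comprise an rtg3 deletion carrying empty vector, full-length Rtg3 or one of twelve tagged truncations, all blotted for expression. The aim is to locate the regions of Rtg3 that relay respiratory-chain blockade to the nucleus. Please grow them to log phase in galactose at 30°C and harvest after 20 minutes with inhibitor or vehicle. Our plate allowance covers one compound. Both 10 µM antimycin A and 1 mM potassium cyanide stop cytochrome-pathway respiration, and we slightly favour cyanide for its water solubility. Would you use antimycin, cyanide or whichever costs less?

Fourteen strains, two treatments and three replicates make 84 samples, and all are informative only if AOX2 induction by the chosen compound depends on Rtg3. Stopping cytochrome-pathway respiration does not by itself guarantee that, because the two inhibitors present the cell with different chemistry.

Antimycin A binds complex III and is fairly selective for it. Cyanide blocks complex IV, but at 1 mM it can also inhibit other haem and metal enzymes and react with cellular carbonyl compounds. It is moreover a toxin that microbes encounter naturally, and alternative oxidase is a direct defence against it. AOX2 responds to several kinds of stress, so cyanide could induce it through a route that bypasses Rtg3. That is a risk rather than a certainty, but it bears directly on the mapping. If the deletion strain still responded strongly, inactive truncations would resemble functional ones, and excellent qPCR data would say little about which regions relay the signal.

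Cyanide also exists mostly as volatile HCN at culture pH, allowing the dose to drift and vapour to reach neighbouring vehicle cultures. Its solubility offers little in return, since 10 µM antimycin is easily delivered from a concentrated ethanol stock, with the solvent accounted for by the planned vehicle control. Any price difference is small beside the cost of repeating the panel.

The remaining design needs no alteration. Galactose avoids glucose repression, log-phase growth limits physiological variation, and a 20-minute exposure favours early transcription over the secondary effects of growth arrest. The blots will identify truncations that fail simply through poor expression. Antimycin could have some Rtg3-independent effect too, including through superoxide production, but the empty-vector and full-length strains already measure that background and the range available for rescue, so a separate pilot would add little.

Use 10 µM antimycin A for the whole panel, with the matched vehicle and the growth and harvest conditions as proposed.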